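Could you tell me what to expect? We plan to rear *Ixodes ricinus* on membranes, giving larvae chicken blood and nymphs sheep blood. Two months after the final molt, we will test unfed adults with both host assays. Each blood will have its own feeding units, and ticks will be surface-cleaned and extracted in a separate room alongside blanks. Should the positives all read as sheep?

Most people would worry about stray blood from the feeders, but your separate units, cleaning and blanks address that.

I would look instead at the two successive inputs, with only the later one expected to show. A marker that endures keeps reporting where it has been. Thus a tag for new protein, applied only to a neuron's cell body, can appear in its axon, possibly by transport, and mimic local synthesis. Your marker is chicken DNA carried inside midgut cells. If you expect only sheep, you may throw out true results as contamination, or think the feeds were swapped.

Be prepared for sheep alone, chicken alone, both, and many adults with neither. Larval host DNA can survive two molts, and in laboratory-fed adults it can appear about as often as nymphal DNA. That evidence is thin and other labs' results are mixed, so use your known feeding history to check it. Run every extract in triplicate, tally the four outcomes, and hold back some adults until eight months, when the larval share may be lower. Keep double positives if the blanks are clean and the assays don't cross-react. Any confirmed chicken-only adult would show that a single detection cannot be assigned to the nymphal meal.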